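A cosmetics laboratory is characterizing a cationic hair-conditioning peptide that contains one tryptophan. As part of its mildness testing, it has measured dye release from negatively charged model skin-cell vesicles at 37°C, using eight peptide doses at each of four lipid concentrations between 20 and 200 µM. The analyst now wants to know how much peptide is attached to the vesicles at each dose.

**1. Most people would first plot equal-leakage doses against lipid and derive binding from the line. Why is that insufficient?**

Even an excellent line gives only apparent parameters. Its partition coefficient can be several times the tryptophan-derived one, inflating the estimated amount attached. How widely this holds is uncertain, so the analyst must measure binding independently.

**2. What should the analyst measure and calculate?**

Reproduce the incubations without dye, excite at 280 nm while stirring, and subtract vesicle blanks from the emission spectra. Fit a known peptide concentration in buffer with a log-normal band. Holding its position and width constant, fit each mixture with this free band plus a fully adjustable bound band. Free peptide F is the known concentration multiplied by the free band's amplitude relative to the reference. Bound peptide per lipid is x = (P − F)/L, for total peptide P and lipid L. Verify a blue-shifted bound band, 0 ≤ x ≤ P/L, and no aggregation by dynamic light scattering.

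**3. Would one mixture be enough?**

No. The coefficient K = x(55.3 M)/F can rise and fall as either concentration changes. Cover both ranges and interpolate between the measurements.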